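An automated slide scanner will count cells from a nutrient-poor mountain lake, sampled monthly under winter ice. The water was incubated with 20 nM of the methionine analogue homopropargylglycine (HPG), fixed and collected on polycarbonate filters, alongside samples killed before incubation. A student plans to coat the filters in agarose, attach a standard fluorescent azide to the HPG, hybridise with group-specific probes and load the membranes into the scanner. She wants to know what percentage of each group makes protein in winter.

**1. Why would her percentages come out low?**

A scanner, like a human observer, misses cells that barely exceed background. Standard azide can leave about half the active cells undetected. Agarose applied before the click reaction roughly doubles background, and the membrane is about three times as bright as glass.

**2. What should she do instead?**

She should click uncoated wedges in 300 µl of fresh copper mixture with 5–10 µM Alexa Fluor 488 picolyl azide, which chelates copper and reacts more efficiently. After 30 minutes in darkness at room temperature, she washes and dries them. Embedding in 0.1% low-melting agarose, permeabilisation and hybridisation come afterwards. Finally, she dries each wedge face down on a slide coated with 3% gelatine, peels off the membrane and scans the glass.

**3. How should she check the scanner's counts?**

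She should fix one long exposure, require matching DAPI and HPG signals, and choose a threshold that under 2% of killed cells pass. The combination with hybridisation is unvalidated, so she should first test spare wedges for loss of cells and signal.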